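A protein biochemist would naturally assume that a detergent gel strips DNA from a complex fixed with glutaraldehyde, which barely reacts with double-stranded DNA. Yet short labelled DNA runs along with gently fixed assemblies of the protein p53. Whether it is bonded or merely caught is unknown.

A milk microbiologist might likewise avoid digesting away host DNA in ethanol-preserved samples, expecting the damaged bacteria to lose theirs too. Enough can persist to reveal rare organisms, though we don't know why. Both people would abandon a useful measurement over a loss that they had never checked. I thought of them when reading your plan.

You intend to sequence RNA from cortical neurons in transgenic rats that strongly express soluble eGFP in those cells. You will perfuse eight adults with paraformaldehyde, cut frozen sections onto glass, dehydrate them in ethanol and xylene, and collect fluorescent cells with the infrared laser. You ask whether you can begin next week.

You too are working around a disappearance that you haven't seen. Your fluorescence is their DNA, and your solvents are their detergent and digestion. The chemistry differs, but you may equally be underrating what remains, and your fixative will lower both the amount and the quality of RNA.

In mouse brain, bright soluble eGFP needs no aldehyde to stay visible through dehydration. It does need help, since plain frozen tissue is usually dim. Sucrose supplies that help while allowing RNA integrity numbers above 8. I suspect the same of your rats, but please try one first.

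Perfuse with PBS and then 20% sucrose, scaling up from the mouse's 20 ml of each. Immerse the brain overnight in cold 30% sucrose and freeze it in isopentane at −40 °C. If fully dried 8-µm sections show identifiable cells and yield good RNA, leave the fixative out for the rest.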